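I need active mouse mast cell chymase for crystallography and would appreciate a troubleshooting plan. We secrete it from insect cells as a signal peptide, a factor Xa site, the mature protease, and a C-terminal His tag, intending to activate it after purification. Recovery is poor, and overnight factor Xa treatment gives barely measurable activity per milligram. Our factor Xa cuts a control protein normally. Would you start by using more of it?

I would start with the construct. Chymase has the trypsin fold, and low recovery combined with low specific activity suggests that little activatable zymogen is being made. Extra factor Xa would not repair that.

Insert trypsinogen's acidic, enterokinase-cleavable propeptide after the signal peptide and ahead of the factor Xa site. Leave the tag where it is, and make sure cleavage uncovers chymase's authentic first residue. This segment can improve expression and rescue activity in the related enzyme granzyme B. Its value for your site, enzyme, and host is uncertain, so produce the current version alongside it.

Compare purified yield first and activity per milligram second. Take samples over at least a day, with and without factor Xa, and choose the plateau as your activation time. Divide treated by untreated Vmax to assess switching.

Before setting crystal trays, verify loss of the segment by immunoblotting and the correct start by N-terminal sequencing. Exclude enterokinase and check for contaminating proteases, because an upstream cut cannot be assumed to leave the enzyme inactive.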